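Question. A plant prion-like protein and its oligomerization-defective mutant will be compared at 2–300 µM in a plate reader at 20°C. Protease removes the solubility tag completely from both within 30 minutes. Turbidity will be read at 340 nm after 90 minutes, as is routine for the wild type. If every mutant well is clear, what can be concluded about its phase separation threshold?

Model answer. Leftover tag is the obvious worry, but both digests go to completion. More troubling is that a weakened variant gets one reading, timed for the healthy version. Any such test counts latecomers as failures. Prion-infected brain slices from normal mice, for instance, look undamaged on a schedule suited to slices that overproduce prion protein, yet lose neurons months later.

Here, a delay would inflate the mutant's threshold. Some weakly interacting prion-like proteins stay clear for 10–12 hours after cleavage before condensing, probably through slow nucleation. This one may do likewise, so its threshold is undetermined, without even a lower bound.

To find out, seal the wells, hold them at 20°C, and compare both proteins at a common time of at least 12 hours. Reread at 24 hours, wait longer if the threshold is still falling, and confirm microscopically that turbid wells contain round droplets.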